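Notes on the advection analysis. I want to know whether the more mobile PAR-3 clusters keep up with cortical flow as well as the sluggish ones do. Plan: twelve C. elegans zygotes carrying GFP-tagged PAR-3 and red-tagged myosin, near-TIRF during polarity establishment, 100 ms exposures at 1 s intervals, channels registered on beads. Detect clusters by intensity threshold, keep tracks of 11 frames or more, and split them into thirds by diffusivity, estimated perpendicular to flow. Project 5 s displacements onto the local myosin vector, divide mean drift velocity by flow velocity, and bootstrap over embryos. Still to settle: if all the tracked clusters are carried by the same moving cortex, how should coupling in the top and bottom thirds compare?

Let's start with what the ratio responds to. Each displacement is flow multiplied by time, plus a random step that averages to zero. At a rough flow speed of 0.1 µm/s, we get 0.5 µm of drift in 5 s. Greater diffusivity widens the distribution without moving its mean, and sorting on perpendicular motion avoids selecting for drift itself. If mobile clusters were uncoupled, their ratio would sit near zero.

Could our threshold hide that? We will miss dim, fast or short-lived species, but losing them narrows the population we describe without shifting the drift of those we keep. To bias the comparison, we would need to lose steps according to direction, as a tight linking radius might. For a rough diffusivity of 0.01 µm²/s, random steps are about 0.14 µm per axis per frame, so an ordinary radius of 0.5 µm or more clips very few.

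We should therefore expect essentially equal coupling in the top and bottom thirds, both near one, with more scatter in the mobile third. That conclusion applies to detectable clusters lasting at least ten seconds, and leaves untracked monomers open.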